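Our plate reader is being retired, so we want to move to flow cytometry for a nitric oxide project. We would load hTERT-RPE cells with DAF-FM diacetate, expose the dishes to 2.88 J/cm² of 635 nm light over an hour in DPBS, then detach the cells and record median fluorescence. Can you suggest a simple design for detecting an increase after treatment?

Put 8 mM sodium pyruvate in the exposure buffer. Changing instruments won't rescue unfed cells, whose signal doesn't respond to this light. Pyruvate supports an increase, while succinate produces a decrease, and the basis for that remains unproven.

Give every exposed dish a foil-covered partner with identical buffer and handling, because omitting pyruvate alone cuts fluorescence severalfold. Compare raw medians promptly and an hour later, checking that differences exceed the variation among covered dishes. Trial any other fuel in the same session, and stay with pyruvate unless that fuel also yields a cell-dependent increase.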